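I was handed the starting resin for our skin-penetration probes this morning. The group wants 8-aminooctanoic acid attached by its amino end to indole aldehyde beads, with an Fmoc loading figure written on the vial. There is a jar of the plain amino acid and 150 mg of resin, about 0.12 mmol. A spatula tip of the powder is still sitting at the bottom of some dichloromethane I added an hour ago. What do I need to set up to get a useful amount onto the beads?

I should form the imine in 3:2 acetic acid/methanol over plenty of 3 Å sieves, take the sieves out, and then reduce. Dichloromethane leaves the reagent undissolved. Acetic acid will protonate much of it, but the reaction works with a big excess, and I avoid making an ester.

My reflex in acid would be trimethyl orthoformate, yet I should expect only around a third as much loading that way. Perhaps it consumes amine or turns the aldehyde into an acetal. The cause is unsettled and the ratio is thinly supported, so I can run a small pair of reactions if I need to confirm it.

On day one, I'll get 382 mg of amino acid (20 equivalents) completely into 7.5 mL of glacial acetic acid. That goes onto the resin and 5 g of sieve pellets in 5 mL of anhydrous methanol. I'll shake everything in a 50 mL polypropylene tube, lying flat, at 37 °C for 18 hours.

On day two, I'll decant the resin and chase the remainder out of the pellets with repeated rinses of the same liquid. The suspension then gets 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and 18 hours of stirring at room temperature. Hydrogen and possible HCN mean a vented tube, the hood and the cyanide waste bottle.

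On day three, I'll collect the beads, wash with methanol until no dust remains to inflate their mass, and dry until the weight holds. After swelling in DMF, they get Fmoc-OSu and DIPEA (3 and 9 equivalents) for 2 hours, then DMF, methanol and generous dichloromethane washes. Trityl chloride and DIPEA (2 and 10 equivalents) in dichloromethane follow for 18 hours.

Finally, I'll wash, dry, and treat a weighed sample with piperidine. My label value in mmol/g is absorbance (301 nm, 1 cm) × mL × dilution / (7.8 × mg). I'll add a note that 1 hour in 80:15:5 acetic acid/methanol/triisopropylsilane frees the carboxyl.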